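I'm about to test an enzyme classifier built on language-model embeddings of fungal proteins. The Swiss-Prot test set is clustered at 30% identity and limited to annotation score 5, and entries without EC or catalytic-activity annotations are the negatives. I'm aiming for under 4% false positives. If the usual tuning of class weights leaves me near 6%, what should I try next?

Consider how a protein gets into your negative class: two fields are blank. When a blank is read as "no", some real positives end up on the wrong side of the answer key, and correct calls are scored as errors.

A score of 5 says that an entry is richly annotated, but its catalysis may be described only in other fields. If 5% of your negatives were enzymes and the model caught 60% of them, a true rate of 3% would read as nearly 6%. You might redesign a model that had already met your target.

So examine the negatives next, because lacking those annotations doesn't make them nonenzymes. Pull names, families, Gene Ontology terms and cautions for all of them from the newest release. Without viewing predictions, screen for pseudoenzymes, inhibitors and noncatalytic subunits, then sort the set into explicit enzymes, likely enzymes, supported nonenzymes and uncertain cases. Tabulate the size, mean probability and fraction flagged for each. Enrichment in the enzyme grades would suggest that labels contribute. Return to model development if the rate among supported nonenzymes, checked with and without the uncertain cases, still misses your target.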